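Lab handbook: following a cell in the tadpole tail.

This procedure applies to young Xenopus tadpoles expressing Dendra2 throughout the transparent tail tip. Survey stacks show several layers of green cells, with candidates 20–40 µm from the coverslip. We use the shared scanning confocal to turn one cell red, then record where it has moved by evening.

1. Choose primed conversion, using blue and red light together, because 405 nm also marks cells above and below. No added optics are required.
2. Fit the NA 1.30 objective, because lower apertures lengthen the roughly 4–8 µm converted zone.
3. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample, since stronger blue bleaches.
4. Scan both simultaneously inside the cell for up to a minute at 2 µs per pixel, since slower scanning spreads conversion.
5. Check side views, because tissue evidence is limited to zebrafish examples.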